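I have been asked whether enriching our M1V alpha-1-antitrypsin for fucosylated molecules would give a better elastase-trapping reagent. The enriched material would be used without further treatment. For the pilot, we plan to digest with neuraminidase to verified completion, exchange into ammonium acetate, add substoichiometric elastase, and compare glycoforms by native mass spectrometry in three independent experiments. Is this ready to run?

The obvious worry is mistaking one sialic acid for two fucoses, which differ by just 1 Da, but verified complete digestion disposes of that.

What bothers me more is that we would test a pared-down molecule and then use a whole one. Parts outside the feature of interest can add contacts or hold things in position, so removing them can make a real interaction look feeble. A peptide presented to T cells can keep its entire binding core and still stimulate poorly once its flank is shortened, possibly because the flank steadies its binding.

Our core is the fucose, and our flank is the outer glycan. The fucose appears to act by positioning the sialylated tips near the inhibitor's reactive loop. Although that mechanism is inferred, the outcome is known for M1V: after desialylation, monofucosylated and non-fucosylated forms give essentially identical ratios. We would abandon enrichment on a test that had erased its advantage.

So it isn't ready, because the digestion changes function even though the fucose stays attached. I'll add an untreated aliquot to each experiment, at the same elastase dose. For resolved peaks 146 Da apart, I'll calculate complex over free inhibitor and compare the two ratios within each treatment. The untreated result will guide the decision, and any other variant will need its own comparison.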